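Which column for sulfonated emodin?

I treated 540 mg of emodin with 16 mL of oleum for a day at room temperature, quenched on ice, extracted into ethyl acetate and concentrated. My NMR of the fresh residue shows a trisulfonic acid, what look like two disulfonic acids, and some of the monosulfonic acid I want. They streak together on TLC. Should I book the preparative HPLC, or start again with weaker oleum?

Either choice would write off most of your product as by-product. Those extra sulfonic acid groups come off once the compounds are out of oleum, presumably by acid-catalyzed hydrolysis. You will not even be left with a stubborn disulfonated isomer, because the mixture converges on essentially one monosulfonic acid without heating.

1. Put all the residue in acetonitrile/hexane and stir at room temperature for about three hours. Skip any bicarbonate wash or exhaustive drying, which could slow things down.
2. Check by NMR after the first and third hours. Sample each liquid phase and any precipitate, since a compound that has merely moved can look consumed.
3. Integrate against an internal standard to see that your target is increasing. Emodin reappearing means you have gone too far.
4. When the di- and trisulfonic acids are gone, use ordinary silica with ethyl acetate/ethanol, 10:1.

Look for three aromatic protons and [M−H]⁻ at m/z 349.00, and assign the position by 2D NMR. The separate roles of solvent, acid and water are untested, so let your spectra decide when to stop.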